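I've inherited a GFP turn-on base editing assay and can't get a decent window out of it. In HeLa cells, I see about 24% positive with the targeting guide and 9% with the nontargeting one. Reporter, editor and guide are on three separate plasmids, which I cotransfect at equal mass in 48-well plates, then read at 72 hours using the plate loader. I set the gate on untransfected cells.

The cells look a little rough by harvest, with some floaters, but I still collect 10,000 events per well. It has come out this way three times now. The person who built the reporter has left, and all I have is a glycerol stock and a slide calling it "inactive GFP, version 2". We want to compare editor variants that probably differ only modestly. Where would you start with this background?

I'd first suspect a leaky reporter, exaggerated by high dose and gating on untransfected cells. Send it for whole-plasmid sequencing from a single colony to learn what "inactive" means, and transfect it alone, with editor, and with editor plus each guide.

If reporter alone glows, cut it five- to tenfold with filler DNA, and rebuild with an internal stop codon if that fails. Rebuild sooner if it relies on a single base change in a consensus splice donor, which can still splice. If background requires editor, sequence or replace the nontargeting guide and lower the editor dose.

Dying cells and loader carryover could also contribute, so add a viability dye and mock transfection, reduce lipid, harvest at 48 hours, and run negatives first with washes between wells.

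For comparing variants, add a transfection marker, gate at about 0.5% positive on the nontargeting control, and use subsaturating editor doses.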